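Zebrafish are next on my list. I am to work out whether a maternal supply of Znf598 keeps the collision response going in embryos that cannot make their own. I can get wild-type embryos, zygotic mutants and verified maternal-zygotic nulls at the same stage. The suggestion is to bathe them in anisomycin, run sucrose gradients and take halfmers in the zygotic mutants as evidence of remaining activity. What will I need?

First I must find out which parts of the trace distinguish wild type from the complete null. Human cells given anisomycin can keep their halfmers without ZNF598, while the shift from polysomes into 60S and 80S is suppressed. I don't know that fish do the same, but if they do, I could credit maternal protein for shoulders that need no Znf598 at all.

I'll pilot dose and exposure time, since conditions for cultured cells may not suit embryos. Then I'll run wild type and null in triplicate, with and without drug. For polysomes, 80S and 60S, I'll calculate treated minus untreated, logging halfmers on their own. A smaller polysome drop and smaller 60S and 80S gains in the null would be usable even if some shift remains. Any signal that fails to separate the genotypes, including 80S, stays out of the comparison. If all fail, I'll revise the exposure or try a poly(A) stalling reporter.

Then I'll process the zygotic mutants identically, and infer remaining function only if their validated changes lie clearly on the wild-type side of the null's.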